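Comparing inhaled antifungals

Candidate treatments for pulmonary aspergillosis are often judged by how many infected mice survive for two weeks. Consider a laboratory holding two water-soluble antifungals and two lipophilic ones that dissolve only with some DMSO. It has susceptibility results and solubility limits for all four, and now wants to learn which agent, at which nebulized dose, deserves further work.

Adding DMSO to every preparation looks fair, but equal solvent exposure does not guarantee equal solvent effects. With inhaled silver antibacterials, 10% DMSO may abolish most of the protection from a large dose, leaving a smaller dose looking better. Support for this is slim, and antifungals need their own check.

Build that check into the experiment. Deliver the soluble agents in water, and the lipophilic pair in the lowest common DMSO concentration that dissolves their top doses. Give each vehicle a concurrent infected sham. Then add bridging groups, in which the soluble agents are also delivered in the DMSO vehicle at low and high doses. The high dose matters most, since a low-dose bridge can look reassuring when the problem is present.

Express each benefit as survival above the corresponding sham. Dose by dose, subtract the benefit in water from that in DMSO and attach a confidence interval. Where these benefits differ, rank agents only against others in the same vehicle. Agreement between the shams cannot settle the matter, because neither contains drug.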